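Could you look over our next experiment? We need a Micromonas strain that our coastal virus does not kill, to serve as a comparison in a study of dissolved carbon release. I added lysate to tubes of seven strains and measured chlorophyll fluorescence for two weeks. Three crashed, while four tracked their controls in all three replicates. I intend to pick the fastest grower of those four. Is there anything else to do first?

Before choosing, challenge all seven strains in soft agarose and liquid side by side. Algae that look untouched in tubes can be cleared by the same virus on plates, and occasionally the reverse happens. Your replicates only establish consistency in tubes. This behaviour is known from Ostreococcus, so the paired test will tell you whether it extends to your Micromonas.

Use one lysate, split each starter culture, and match light and temperature. Embed exponentially growing cells in 0.15% agarose, apply duplicate 3 µl spots, and read clearing after a week. Start tubes at about 10^6 cells and 10^7 particles per ml, and follow fluorescence relative to controls for fifteen days. If the formats conflict, repeat with diluted lysate, looking for discrete plaques as evidence of propagation.

Also count particles at the start and finish, because a green culture can still produce virus. Confirm any rise by titrating on the isolation host against a cell-free control.

List plate lysis, tube lysis and virus production separately. Prefer a strain negative for all three, and describe it as showing no detected lysis.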